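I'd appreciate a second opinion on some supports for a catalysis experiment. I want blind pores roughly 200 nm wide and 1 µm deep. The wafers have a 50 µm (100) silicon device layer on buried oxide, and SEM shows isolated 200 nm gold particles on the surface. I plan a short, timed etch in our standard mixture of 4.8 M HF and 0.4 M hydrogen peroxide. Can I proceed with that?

The usual approach is to keep ρ = [HF]/([HF] + [H2O2]) above 0.7, and its weakness is that it assumes the gold can keep moving downward. In 12–18 nm films on oxide, large particles can instead run sideways and cut slits, unless the peroxide is reduced to about 20 mM in concentrated HF.

Your oxide lies 50 µm down, and your pores will end about 49 µm short of it. The particles will encounter only bulk silicon, so use your standard mixture. Its ρ is 4.8/5.2, or about 0.92.

Make the bath fresh and observe full HF precautions, since skin exposure can be fatal. Etch a few offcuts for different short times, then rinse, dry and cleave them. Measure depth and straightness by cross-sectional SEM, and choose the time that gives 1 µm. Expect pores about as wide as the particles, with gold remaining at their bases. You can then process the wafers for that time without reducing the peroxide.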